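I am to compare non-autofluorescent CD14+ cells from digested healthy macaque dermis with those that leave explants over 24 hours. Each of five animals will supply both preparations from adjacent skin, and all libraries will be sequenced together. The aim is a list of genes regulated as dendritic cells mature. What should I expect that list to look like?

Variation between animals is the obvious worry, but each is its own control.

What bothers me more is that one method takes cells regardless of mobility and the other takes only volunteers. Drawing on different portions of an uneven whole builds in a difference. Plasma dried on a separation strip looks uniform, yet pieces cut beside the red cells yield more protein, for unknown reasons. The resemblance is only in the sampling, but my gate could hide unevenness too.

If sedentary macrophages share that gate, I expect their genes to seem repressed. If they supply half the digest's RNA, an unchanged dendritic-specific gene will seem to double.

In human dermis, CD14+CD1c− macrophages can stay behind while CD14+CD1c+ dendritic cells emigrate, so the fair comparison uses double positives from both preparations. Labs differ on this, and I can only suspect it in macaques. I'll confirm that our CD1c antibody works in this species, then stain digest, emigrants and digested spent dermis. If CD1c− cells stay behind, I'll sort CD14+CD1c+ cells on both sides.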